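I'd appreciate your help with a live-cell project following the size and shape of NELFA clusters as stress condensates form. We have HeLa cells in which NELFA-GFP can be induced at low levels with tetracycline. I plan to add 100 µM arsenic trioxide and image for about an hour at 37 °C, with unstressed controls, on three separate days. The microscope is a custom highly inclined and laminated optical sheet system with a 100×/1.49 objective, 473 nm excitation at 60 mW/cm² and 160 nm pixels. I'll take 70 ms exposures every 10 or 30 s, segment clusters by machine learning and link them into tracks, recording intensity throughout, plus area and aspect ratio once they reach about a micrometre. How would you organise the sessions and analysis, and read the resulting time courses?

Could the inclined sheet make round condensates look irregular? It mainly affects brightness and background, and changes little across one cluster. A micrometre spans about six pixels and four to five times your resolution, and clusters that large should be comparatively bright, so noise should only add modest scatter to aspect ratios.

Run stressed and control dishes each day in alternating order, with identical induction, settings and a pretreatment baseline. Use 10 s intervals for following fusions. Keep one segmentation model, subtract background, and summarise by cell, then by day. Read rising intensity as NELFA accumulation, increasing area as growth, and merging tracks whose aspect ratio relaxes towards one as liquid-like fusion. Persistent elongation indicates genuinely non-round condensates.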